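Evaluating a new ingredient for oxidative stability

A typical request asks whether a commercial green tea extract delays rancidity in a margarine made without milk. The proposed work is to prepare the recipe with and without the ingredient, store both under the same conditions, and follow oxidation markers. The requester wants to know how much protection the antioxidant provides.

These data arise as differences between batches, so they include everything the ingredient changes. At about 0.2% of milk-free margarine, one commercial green tea extract shifts the water phase from roughly pH 8 to near 4. Treat other products' pH as unknown until measured.

1. Read the specification, because the named catechins do not predict the preparation's acidity.
2. Dissolve the lot in process water at its intended water-phase concentration, and compare its pH with that water alone. Use the real water because buffering determines the shift.
3. Prepare an additional extract-free batch adjusted to the extract's pH. Acidity stabilizes catechins and generally increases iron and copper solubility, so it must be held equal.
4. Heat a filled 0.25 L beaker of every margarine at 80 °C for two hours to release the water. Pipette it off, cool it to room temperature, and read it with a glass electrode calibrated at pH 4.01 and 7.
5. Calculate antioxidant protection against the adjusted batch, since it shares the treated batch's pH.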